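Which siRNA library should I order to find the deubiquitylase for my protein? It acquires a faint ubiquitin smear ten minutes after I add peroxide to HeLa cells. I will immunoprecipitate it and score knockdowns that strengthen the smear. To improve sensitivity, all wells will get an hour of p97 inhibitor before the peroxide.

A focused deubiquitylase library will do, but fix the assay first. Like proteasome inhibition, p97 inhibition before a stimulus can suppress the induced smear, probably by stranding ubiquitin in existing conjugates. You could be screening with almost no response left to strengthen. Labs disagree on this effect, so pilot vehicle against pretreatment, each with and without peroxide. Divide ubiquitin signal by recovered protein and normalize to unstimulated vehicle. Unless the drug clearly improves the induced signal, screen without it and harvest at the early peak.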